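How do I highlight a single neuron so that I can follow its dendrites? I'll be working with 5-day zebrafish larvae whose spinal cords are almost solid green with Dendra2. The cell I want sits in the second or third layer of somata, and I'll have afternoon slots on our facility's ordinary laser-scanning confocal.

A quick 405 nm conversion could give your neuron dendrites belonging to cells above or below it. Try simultaneous 473 nm (2–4 µW) and 635 nm (1–2 mW), measured at the sample, which can mark one spinal neuron on an unmodified FV1200. Use a 60x NA 1.30 silicone objective, mount the cell near the coverslip, and scan a 4–5 µm circle at 2 µs per pixel for several seconds to a minute. On your microscope, compare side views after converting spare cells each way to equal, unsaturated redness. Switch if only blue plus red spares the neighbors.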